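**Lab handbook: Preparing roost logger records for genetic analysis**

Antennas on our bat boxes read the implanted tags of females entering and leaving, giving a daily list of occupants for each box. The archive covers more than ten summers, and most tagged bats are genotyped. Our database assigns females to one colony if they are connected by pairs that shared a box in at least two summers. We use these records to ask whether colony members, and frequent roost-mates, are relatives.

1. **Export the colonies as provisional, without genotypes.** The database never forgets a link, so it can combine slowly fusing colonies or matrilines that usually roost apart. Both produce numerous links, which defeats a search for single bridges.

2. **Make a separate network for each well-logged summer.** Within colonies, use the half-weight index, 2x/(a+b), where x is days sharing a box and a and b are each bat's days detected. Pooling summers would erase the order of events.

3. **Partition each network by eigenvector-based modularity.** Scores exceeding about 0.3 suggest true subdivision. Mark bats with absolute eigenvector values below 0.1 as uncertain. Patchy logging can hide a division, so it is no evidence of unity.

4. **Count the subsets' days together and apart each summer before fixing membership.** This matters most. When separate subsets move steadily to near-constant sharing, preserve the original colonies and enter the merger date, because combining them can dilute relatedness. When sharing goes up and down, preserve one colony and label its modules.

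5. **Run every kinship test pooled and split.** No validated threshold distinguishes those patterns. The procedure draws on very few cases, in whales, so check whether the choice matters for our bats.

6. **Compare relatedness with colony membership by matrix permutation.** Pairs sharing an animal are not independent.

7. **Test roosting preferences in colonies with every adult female genotyped.** Divide periods in the same box by periods with both bats located, so that missed detections do not count as separation. Leave zero denominators missing. Exclude each dependent pup's pairing with its mother, which reflects nursing, but retain its others. Permute using daily periods and, where logs allow, two-hour periods. Expect little power in small colonies.

8. **Trace the source of any correlation.** Match modules against genetic mother-offspring clusters, and rerun between-colony tests without merging pairs. Separate matrilines, or one merger, can account for most of an apparent pattern.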